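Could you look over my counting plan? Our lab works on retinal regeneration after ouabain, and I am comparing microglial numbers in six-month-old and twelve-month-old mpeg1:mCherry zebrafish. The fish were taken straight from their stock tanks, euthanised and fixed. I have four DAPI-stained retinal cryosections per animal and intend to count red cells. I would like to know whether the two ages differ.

These images arise because the mpeg1 promoter drives mCherry in microglia and macrophages, so the count depends on those cells expressing it. Expression becomes an unreliable guide in the first days after a destructive retinal lesion, when many apparent macrophages are unlabelled. Your fish came directly from stock, and in undamaged retina essentially all leukocytes show the reporter.

Go ahead and count red cells with intact DAPI nuclei, taking care to exclude photoreceptor autofluorescence. Use the same layers throughout, divide by retinal length, and compare the ages using one mean per fish.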